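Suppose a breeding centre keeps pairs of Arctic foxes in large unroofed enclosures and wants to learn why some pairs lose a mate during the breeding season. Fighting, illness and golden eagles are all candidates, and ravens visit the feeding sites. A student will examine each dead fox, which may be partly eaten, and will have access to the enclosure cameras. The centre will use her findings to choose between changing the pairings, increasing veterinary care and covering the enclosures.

**1. What would a hasty verdict get wrong?**

It could clear the eagles because the skull has no holes, and blame the mate or illness instead. Golden eagles are said to puncture the skulls of hoofed animals and other fox species. However, some captive Arctic foxes they kill have punctures across the back of the neck and shoulders and none in the skull. An examination confined to the head misses these wounds, which are probably made by talons during the kill.

**2. What should the student do with each carcass?**

She should fetch it at once, because about four hours of feeding can remove most of a fox, and record nearby tracks and save the footage. She then notes whether the jaws are closed, opens them, and bags any feathers separately for identification. Some eagle victims have feathers in the mouth even when hardly any body is left. After inspecting the skull, she skins the back of the neck and shoulders and searches for punctures and the trauma around them. These can still show on a heavily eaten animal. The routine is practical, although its error rate has not been measured.

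**3. Suppose a stripped carcass has mouth feathers and severed ribs, but no punctures. What should she record?**

These findings do not settle the cause. The feathers might come from a struggle, from ravens, or from an eagle feeding on a fox that was already dead. Cut ribs are reported to indicate eagle feeding, which is a separate question from killing. Nor can she exclude an eagle, since a fresh carcass picked clean can lack talon marks even with its head and skin present. An empty mouth would not exclude one either. She should follow up the feathers by checking tracks and footage and, unless those show what happened, record the death as undetermined and leave it out of the case for changing the pairings.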